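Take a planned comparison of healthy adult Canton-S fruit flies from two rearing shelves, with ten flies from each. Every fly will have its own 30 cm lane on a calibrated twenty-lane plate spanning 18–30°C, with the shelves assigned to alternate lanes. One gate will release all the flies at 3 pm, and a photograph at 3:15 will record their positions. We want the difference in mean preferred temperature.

Write each reading as the shelf mean, plus a time-of-day term, plus individual variation. Subtracting the group averages leaves the shelf difference, the difference between their average time terms, and sampling error.

Canton-S flies choose warmer temperatures as the day advances, so long trials run one after another can make those time terms unequal. That is a reason to use three-minute trials for a queue of flies.

Here one photograph captures every fly, so the time terms are identical and cancel. Keep the fifteen-minute trial and compare the two means as planned.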